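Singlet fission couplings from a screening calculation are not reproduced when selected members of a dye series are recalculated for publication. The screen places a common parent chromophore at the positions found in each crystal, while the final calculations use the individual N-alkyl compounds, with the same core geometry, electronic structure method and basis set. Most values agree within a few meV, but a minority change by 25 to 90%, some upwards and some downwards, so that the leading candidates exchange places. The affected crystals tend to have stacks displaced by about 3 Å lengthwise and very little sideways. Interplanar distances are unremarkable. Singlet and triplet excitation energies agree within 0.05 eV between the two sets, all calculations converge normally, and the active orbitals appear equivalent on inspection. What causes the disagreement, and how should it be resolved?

The likeliest cause is that the parent model omits side-chain contacts. A 3 Å lengthwise slip with little sideways displacement can put alkyl hydrogens over the neighbour's π core, raising or lowering the coupling while monomer energies and orbitals barely change. No uniform correction will work. This applies to perylenediimides, so check it for other dyes.

1. Inspect each intact crystal dimer for such contacts. Where present, keep the chain through the contacting atoms, at least ethyl, in its crystal orientation. Methyl misses them too. Elsewhere, the parent is adequate for screening.
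2. Check each truncated coupling against the full molecule at one affordable level, lengthening the cap if they disagree. Use full molecules for the final shortlist.
3. Rerank using consistently localised couplings, or preferably thermally weighted rates from both excitons, with consistent treatment of charge-transfer states. Trust only differences clearly exceeding the truncation error.

Slight chain asymmetry can also remix nearly degenerate excitons. Extract the couplings to both singlets and compare the square root of their summed squares: agreement between parent and alkyl versions indicates remixing. Preserve the true crystal symmetry, since truncation can add an inversion centre and choosing disordered chain conformers can remove one. If the combined coupling differs without contacts, compare transfer integrals and charge-transfer energies, because substituents can upset a near cancellation between fission pathways.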